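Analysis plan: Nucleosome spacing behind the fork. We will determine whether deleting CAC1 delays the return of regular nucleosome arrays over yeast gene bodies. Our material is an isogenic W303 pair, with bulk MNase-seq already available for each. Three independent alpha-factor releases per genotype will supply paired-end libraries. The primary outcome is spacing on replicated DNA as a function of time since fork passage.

Identify replicated DNA by a heavy-to-light isotope shift in both genotypes. A shared EdU dose would not make the comparison fair, since conditions that wild type tolerates can trigger the checkpoint and cripple S phase in cac1Δ. Genotype would then be confounded with replication stress at any harvest time. This sensitivity is only qualitatively documented, and DNA content and Rad53 phosphorylation, with and without EdU, can check it.

Cultures will be made uniformly heavy with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, arrested for 90 minutes, held arrested for another 60 in light medium, and released at 23°C. DNA from each fixed, MNase-digested sample will be resolved on CsCl, and its heavy-light and heavy-heavy pools sequenced.

Analysis will proceed once early heavy-light coverage centres on origins and spreads comparably in both strains. Age in minutes will be d/1.6, where d is the one-sided distance in kilobases containing half the reads around isolated origins. We will compare promoter-aligned peaks between pools and confirm spacing differences from dinucleosome lengths. We will draw no conclusions about DNA under roughly five minutes old.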